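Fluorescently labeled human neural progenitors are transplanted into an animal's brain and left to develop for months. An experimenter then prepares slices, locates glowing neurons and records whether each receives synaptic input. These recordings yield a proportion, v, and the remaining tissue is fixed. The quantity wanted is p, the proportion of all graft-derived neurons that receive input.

Recording requires visibility, yet differentiation can silence reporters, even at AAVS1. Let f be the fraction of neurons still visible, and u the proportion with input among the rest. Adding both groups gives p = f × v + (1 − f) × u. Hence p − v = (1 − f) × (u − v), so v underestimates p whenever the hidden neurons are better connected. That is plausible but unproven. Obtain f by scoring native fluorescence in neurons selected through human-specific staining, and u by patching dark neurons subsequently confirmed as human.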